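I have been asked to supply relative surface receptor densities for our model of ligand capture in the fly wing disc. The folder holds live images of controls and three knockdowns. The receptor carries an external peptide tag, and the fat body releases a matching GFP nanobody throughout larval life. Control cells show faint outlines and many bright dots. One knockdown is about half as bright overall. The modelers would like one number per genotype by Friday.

I could hand over normalized brightness, but that assumes the green is on the membrane. These larvae never get a washout. Nanobody rides inward with the receptor, and enough may survive quenching and degradation to outshine the surface. My dim knockdown could have extra surface receptor and poor uptake, which would send the model in the wrong direction.

With surface signal S, internalization rate constant k and internal fluorescence lifetime T, I am measuring S(1 + kT). If kT were five, stopping uptake and tripling S would halve the brightness. So the split between pools matters most.

1. I need a red tag on the cytoplasmic tail. Red-only dots suggest biosynthetic carriers, while two-color dots contain receptor that has reached the surface at some point. Green should vanish without the external tag.
2. I will compare summed green in dots with summed diffuse green in controls. Then I will bleach both pools of a directly tagged receptor, expecting membrane to refill laterally and isolated vesicles to recover poorly. Surface clusters can be immobile too, so I also need AP-2 and Rab7 overlap.
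3. For each genotype, I will record intensity and dot density separately. If both drop, reduced uptake is my first suspect.
4. I will block uptake acutely with temperature-sensitive dynamin, warming controls identically and counting dots by region. Their loss supports an endocytic origin. Persistence settles little, so I would verify the block, revisit the colors and markers, and try AP-2 depletion.
5. I will check red fluorescence for low expression or intracellular retention, and confirm that the fat body still secretes nanobody.
6. I will assess membrane abundance with a direct endogenous tag, since overexpression can misplace receptors.

The evidence for dimming comes from one receptor in one worm neuron type, so I cannot borrow a correction factor. Friday's numbers will be labeled total reporter signal, with surface estimates to follow.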